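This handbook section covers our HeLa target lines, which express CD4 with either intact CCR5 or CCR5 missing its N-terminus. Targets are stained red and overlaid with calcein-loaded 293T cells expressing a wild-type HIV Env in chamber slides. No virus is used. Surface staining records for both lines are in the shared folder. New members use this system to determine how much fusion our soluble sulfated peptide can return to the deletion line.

1. Establish each line's warmest nonfusing temperature, including peptide for the deletion line. Expect about 27°C for the deletion and 18°C for intact CCR5. Use separate slides, because the deleted receptor engages poorly at 18°C.
2. **Put 200 μM peptide in the overlay medium.** Receptor engagement apparently takes hours and needs bound peptide, so late addition loses the benefit.
3. Keep each slide at its arrest temperature for two hours. Going straight to 37°C can understate rescue severalfold, probably because Env decays before assembly.
4. Give control chambers saturating gp41 inhibitor just before warming. They should end up without dye mixing if the arrest held.
5. Move to 37°C for two hours to allow fusion, leaving peptide in, and photograph.
6. Score F = fused / (fused + unfused targets touching effectors), since isolated targets cannot fuse. Percent rescue is 100 × [F(deletion with peptide) − F(deletion alone)] / F(intact).
7. Include unheld, late-peptide and longer-hold slides, because these timings rest on little evidence. Only a plateau counts as maximal.
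8. Record receptor densities, which strongly affect assembly, and label the result as capacity rather than efficiency at body temperature.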